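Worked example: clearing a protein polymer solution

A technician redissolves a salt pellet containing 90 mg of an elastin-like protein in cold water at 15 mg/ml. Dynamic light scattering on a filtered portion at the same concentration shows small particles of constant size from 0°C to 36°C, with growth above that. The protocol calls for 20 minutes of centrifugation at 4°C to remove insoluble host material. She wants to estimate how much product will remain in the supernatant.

She should expect nearly all 90 mg, less whatever liquid stays with the pellet. Spin duration becomes costly when an elastin-like protein is already starting to aggregate at the centrifuge temperature. Early aggregates then sediment progressively, and a brief spin saves product. Here, particle growth begins more than 30°C above the spin temperature, at the working concentration and in the same solvent. Shortening the run would therefore gain little. She should centrifuge for the full 20 minutes and carry the supernatant forward as written.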